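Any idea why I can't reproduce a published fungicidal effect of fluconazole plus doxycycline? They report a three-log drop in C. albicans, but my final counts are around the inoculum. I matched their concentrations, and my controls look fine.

My best bet is a difference in timing or culture conditions. Counts near the inoculum suggest you are getting inhibition, but turning that into killing depends on more than the drug concentrations. I would check these in order:

- You may be sampling at a different point on the curve. Killing with azole combinations can be slow, and a final count can also hide a fall followed by regrowth. Count at 0, 8, 24, 48 and 72 hours.
- Your medium may supply more iron. Doxycycline's potentiation of fluconazole has been linked to iron chelation and can be reversed by added iron. Match their medium, supplier and pH, and use disposable plastic.
- Your inoculum may be denser or older, making it harder to kill. Match their preculture, temperature and shaking. If unspecified, start with about 10^5 CFU/ml at 35 °C.
- Your strain may be more tolerant, even with the same fluconazole MIC. Request theirs or include SC5314 as a reference.
- Your doxycycline may have deteriorated. Controls would miss this because it does little to Candida alone. Make it fresh, correct for the salt form and protect it from light.

Before setting up, check what their three logs were measured against. If it was the untreated or fluconazole-only culture at the endpoint, you may already have reproduced the result. Fungicidal conventionally means three logs below the starting inoculum.

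Otherwise, run one time course with fresh stocks in your medium and theirs, including untreated, single-drug and combination arms, plus combinations with two and four times the doxycycline. Killing only at higher doxycycline would fit excess iron or a less sensitive strain. Plate both washed and unwashed samples, vortex well and read after 48 hours, since carryover, clumping or slow colonies could have exaggerated their kill.

If you still see stasis, ask the authors for their working protocol and raw counts, and test their strain beside yours.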